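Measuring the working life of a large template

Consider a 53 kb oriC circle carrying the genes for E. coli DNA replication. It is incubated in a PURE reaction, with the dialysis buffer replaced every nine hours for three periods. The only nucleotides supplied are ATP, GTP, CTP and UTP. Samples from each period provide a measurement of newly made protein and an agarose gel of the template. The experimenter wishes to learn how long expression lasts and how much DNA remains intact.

The first question with such a template is whether it is being copied. When large circles replicate through successive transfers, occasional breakage and religation probably create smaller ones that outgrow their parent. Crowding with 8% (w/v) dextran 200,000 can suppress these byproducts over a short series, even without compartments.

This reaction, however, contains no deoxyribonucleotides. Replication proteins can be made, but they cannot synthesize DNA, and a shortened circle has no way to multiply. A conventional stability time course is therefore appropriate, with the buffer left as it is.

Load equal fractions of the reaction on 0.5% agarose beside known amounts of the starting circle. Correct for sampling and volume changes, then divide the supercoiled amount at each time by the amount at time zero. Record nicked and linear forms separately where they are resolved. Calculate the expression rate as new protein divided by the length of the interval, and plot both quantities against time.

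Loss of supercoiled DNA can be read as ordinary damage or relaxation. If expression falls while the template persists, examine the transcription and translation machinery.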